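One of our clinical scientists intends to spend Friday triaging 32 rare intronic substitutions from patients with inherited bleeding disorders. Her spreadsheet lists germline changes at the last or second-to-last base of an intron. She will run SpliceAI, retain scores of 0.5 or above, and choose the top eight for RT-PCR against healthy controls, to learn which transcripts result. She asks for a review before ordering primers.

The last two bases of an intron are the acceptor AG itself, so every entry in this spreadsheet is a canonical splice-site variant. SpliceAI is well suited to that class.

A 0.5 cutoff does go wrong when human intronic candidates include changes at branchpoints. It discards most of the known pathogenic ones, which is why those are shortlisted by overlap with mapped sites regardless of score. Branchpoints lie farther upstream, however, usually a few tens of bases from the exon. Their sensitive −2 position is counted from the branch nucleotide, whereas her −1 and −2 positions are counted from the exon boundary. A single substitution in the acceptor leaves the branchpoint intact.

Her routine is therefore the right one. The acceptor-loss scores will order the candidates, and any predicted acceptor gain will show where a replacement junction is likely to form, which helps with placing primers. The plan is approved as written. She should filter at 0.5 and order primers for the top eight.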